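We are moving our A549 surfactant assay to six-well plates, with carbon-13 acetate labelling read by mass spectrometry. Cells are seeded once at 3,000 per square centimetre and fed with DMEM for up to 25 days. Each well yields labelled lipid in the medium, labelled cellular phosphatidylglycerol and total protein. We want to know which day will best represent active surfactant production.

Label enters lipid only through metabolism, so secreted label roughly equals biomass × output rate × labelling time. With labelling fixed at 48 hours, output is proportional to labelled lipid concentration × medium volume ÷ cell protein.

Neither stored lipid, growth arrest nor surfactant protein A appears in that expression. They make old wells look mature while metabolism fails and cells die, whatever the detector. Secretion per protein peaks near day 7, and phosphatidylglycerol synthesis dwindles to almost nothing by day 25. Therefore label from day 5 to day 7. The peak is approximate, so check days 4 and 10 too.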